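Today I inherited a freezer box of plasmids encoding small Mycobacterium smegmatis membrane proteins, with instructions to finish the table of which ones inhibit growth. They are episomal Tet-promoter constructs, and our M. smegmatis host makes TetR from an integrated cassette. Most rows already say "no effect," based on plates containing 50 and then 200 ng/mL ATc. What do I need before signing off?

I need a host without TetR. Quadrupling ATc doesn't prove repression ended, so some proteins may never have reached inhibitory amounts. I'll electroporate every construct into that host, with empty vector and a known inhibitor, and verify the preparations in uninduced TetR cells. My score is construct colonies per microgram over empty-vector colonies per microgram. Inhibitors should drop around a thousandfold or more, while others may drop tenfold. Those expectations are thinly supported, so I'll start at 0.01 and adjust using independent repeats. Reproducible inhibition in either assay earns an "inhibitory" entry.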